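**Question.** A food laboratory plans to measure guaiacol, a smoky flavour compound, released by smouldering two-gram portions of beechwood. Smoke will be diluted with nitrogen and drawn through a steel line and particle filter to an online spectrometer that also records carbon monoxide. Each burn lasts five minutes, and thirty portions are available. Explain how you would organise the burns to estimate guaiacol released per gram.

**Model answer.** Between source and detector lies a large area of solid, shared by successive samples. Minor components can be lost to such material because numerous weak binding opportunities together compete with the moving stream. Microscopists see the retained side of this exchange when labelled protein settles on the walls of tiny wells and masquerades as specific binding.

This instrument sees the depleted side. Guaiacol held by the line, filter or accumulated tar would make the wood seem a poorer source. Heated tobacco offers a precedent: nicotine can register lower and later with each stick, probably as deposits absorb more of it, even on rigs where cigarettes behave well. Its yield is best taken from the earliest sticks on a clean path, with none discarded for conditioning. Since smokes differ, a similar loss of guaiacol is a possibility to test.

I would begin with a short, clean line and new filter, burn ten portions, and plot integrated guaiacol and its timing relative to carbon monoxide. Their release times may differ naturally, so the warning is a growing delay or falling yield. If deposits cause either, cleaning should reverse it. Stable timing and recovery would permit long runs. Otherwise, I would retain only the burns from the first until drift begins, and average several runs of that length, cleaning before each.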